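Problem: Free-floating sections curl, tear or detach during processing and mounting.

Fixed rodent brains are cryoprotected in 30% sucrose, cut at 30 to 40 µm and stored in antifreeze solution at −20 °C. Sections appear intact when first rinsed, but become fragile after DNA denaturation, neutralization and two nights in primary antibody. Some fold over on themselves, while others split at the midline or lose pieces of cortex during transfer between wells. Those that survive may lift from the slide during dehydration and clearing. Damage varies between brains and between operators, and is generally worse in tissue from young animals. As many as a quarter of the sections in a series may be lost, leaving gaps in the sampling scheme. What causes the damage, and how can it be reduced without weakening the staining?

The likeliest cause is underfixed tissue being weakened further by acid denaturation. Variation between brains points to perfusion quality, and young tissue is softer to begin with. Postfix in fresh 4% paraformaldehyde overnight at 4 °C, or about 24 hours for young brains, let them sink fully in sucrose, and cut at 40 µm. Sections already cut can be refixed for 10 to 20 minutes before denaturation.

Use the mildest denaturation that preserves signal. Start with 2 N HCl for 30 minutes at 37 °C, compare 15 and 20 minutes, and neutralize promptly in 0.1 M borate, pH 8.5, for 10 minutes. Omit any hot formamide or protease step unless it demonstrably improves counts.

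Handling is the next cause and explains the operator differences. Keep sections in mesh inserts, or exchange solutions without moving them, and rock slowly. Keep Triton at 0.1 to 0.3% and incubate the primary at 4 °C. Mount from a dish of dilute buffer, floating each section onto the slide with a soft brush. A trace of detergent helps folds open.

Lifting during dehydration usually reflects poor adhesion or incomplete drying. Use gelatin-subbed or charged slides, briefly rinse off salts, and dry flat overnight or longer before graded alcohols.

To separate these causes, run spare sections from one good and one bad brain with and without refixation, at two acid times, with a single operator. Rescue by refixation implicates fixation, rescue by shorter acid implicates denaturation, and tears appearing only at transfers implicate handling. Compare labeled cell counts too, since extra fixation can mask the antigen.

If young tissue still breaks, mount and dry it before staining, allow longer antibody incubations, and confirm labeling through the full thickness. For future BrdU-type studies, EdU avoids acid altogether. Fill existing gaps from an adjacent reserve series, and record any remaining losses so that stereological estimates can be corrected.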